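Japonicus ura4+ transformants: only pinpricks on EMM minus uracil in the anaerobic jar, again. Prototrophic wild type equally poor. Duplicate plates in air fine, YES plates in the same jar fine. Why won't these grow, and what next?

Your controls point to EMM failing without oxygen, so cells form pinpricks on aerobic reserves and then stop. The equally poor wild type clears your construct and transformation. Japonicus can grow well anaerobically in liquid EMM at 37 °C, but results in EMM vary between labs for unknown reasons. It shouldn't need ergosterol or Tween 80, as it substitutes hopanoids for sterols and manages without unsaturated lipids.

For now, select the transformants in air, then try a different defined medium in the jar: yeast nitrogen base (YNB) without amino acids, plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/L adenine and 75 mg/L each of uracil, histidine and leucine. That is a liquid recipe, and you must omit uracil for selection, so check it on agar with and without uracil.

In the same run, spot dilutions of washed wild type and a transformant on these versions of EMM, with plain EMM and YES as controls:

- Casamino acids at 2 g/L, with thiamine and pyridoxine, test for a nutrient gap or the redox burden of making amino acids from ammonium. This is normally compatible with uracil selection.
- Uracil at 225 mg/L tests whether pyrimidine synthesis is limiting. That is less likely, as the japonicus pathway can work anaerobically, but it would make ura4+ unsuitable for selection in the jar.
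- All the supplements together will reveal a combined requirement.

Incubate at 30 °C for five to seven days with an indicator strip and a sachet that generates CO2. If you have a second jar, try EMM at 37 °C too, though temperature may not be the cause. Judge single colonies and restreak once anaerobically, because heavy patches can live on reserves. Put the ura4 mutant parent on each medium too, with a duplicate in air, to confirm that selection still holds.

If no selective recipe works, verified stable integrants can simply go on YES in the jar. For a plasmid that needs continuous selection, switch to kanMX or natMX on YES with about 100 mg/L G418 or nourseothricin, checking that this kills the parent anaerobically.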